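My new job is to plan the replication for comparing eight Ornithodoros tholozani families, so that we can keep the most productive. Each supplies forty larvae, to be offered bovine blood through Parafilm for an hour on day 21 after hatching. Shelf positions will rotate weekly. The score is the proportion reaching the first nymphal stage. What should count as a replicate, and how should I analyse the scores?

Before choosing a model, I see that the score chains two events together: getting at the food, and developing on it. When apparatus blocks the first for nearly everyone, differences in the second disappear, and replication cannot bring them back.

The membrane is such a block for these larvae. They seldom feed through it, probably because their size prevents attachment, and unfed larvae won't become nymphs. I would be ranking families on a handful of lucky meals, and might discard perfectly good breeding stock.

So the feeding has to change first. Larvae of this species survive and take their meal when placed directly in blood overnight, and day 21 falls within the established 14–32 days. After a small trial with spare larvae has yielded nymphs, I will split each family into eight tubes of five, each with 100 µL of heparinized bovine blood at 35°C. All get the same overnight duration, with families balanced across blood batches. The feeding tube is my replicate. I will analyse engorgement and deaths out of all larvae exposed, and moulting out of those engorged. After three washes in phosphate-buffered saline and drying, every fed larva goes into a separate ventilated tube, labelled with its family and feeding group.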